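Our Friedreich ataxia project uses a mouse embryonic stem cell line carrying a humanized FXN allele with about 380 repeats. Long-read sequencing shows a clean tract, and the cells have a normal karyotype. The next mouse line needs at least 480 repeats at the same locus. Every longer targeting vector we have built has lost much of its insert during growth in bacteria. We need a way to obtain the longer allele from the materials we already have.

Lengthen the integrated tract with one adjacent double-strand break from wild-type Cas9. A nickase looks safer because it spares the flanks, but it may yield no expansions at FXN. After cutting, expect most tracts to stay unchanged and roughly 3% of clones to gain 100–240 repeats.

1. Choose one guide that cuts unique sequence about 15 bp from the tract. Downstream works at FXN, but test each side separately if possible, because position can affect yield.
2. Precomplex 120 pmol of wild-type Cas9 protein with 230 pmol of guide RNA, and electroporate two million cells. No donor or drug selection is needed, since the repeat is already in place.
3. Subclone untreated cells to reveal length variation that arises without editing.
4. Plate on feeders for recovery, replate on gelatin two days later, and pick colonies ten days after electroporation.
5. Pick 200–300 colonies, because expansions are rare. A 95% chance of at least one takes ln(0.05)/ln(1−p) colonies, where p is the expansion frequency. That is about 100 at 3% and 300 at 1%. Update p from your first plate.
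6. Run PCR across the repeat beside parental DNA. Never score a missing product as an expansion, because a primer site may have been deleted.
7. Confirm length, purity and mosaicism by long-read sequencing, since a band cannot establish all three.
8. Sequence both flanks, as small cut-site indels are common. Keep cut but unexpanded siblings to control for them, and recheck the guide site before another round.

The yield estimate is thin, and other labs' results are mixed, so check it in your line before scaling up. Nicking at other positions or on the opposite strand has not been ruled out. Do not borrow the nickase protocol from C9orf72, where nicks do drive expansion, because repeat motifs respond differently.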